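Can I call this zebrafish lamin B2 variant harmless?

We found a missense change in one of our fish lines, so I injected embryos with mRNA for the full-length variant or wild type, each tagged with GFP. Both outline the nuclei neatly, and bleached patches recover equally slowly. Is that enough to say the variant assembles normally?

Best answer: Not yet. Lamin B2's farnesyl anchor could hold a poorly polymerizing protein at the envelope and slow its recovery, fooling both measurements together. Change the CaaX cysteine to serine in both wild type and variant. Image and bleach all four constructs, comparing variant with wild type within each background, in matching cells and compartments at similar expression. A defect seen only without farnesylation suggests that the anchor compensates. Evidence for this masking is thin and comes from fly lamin, so these pairs are your check in fish.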